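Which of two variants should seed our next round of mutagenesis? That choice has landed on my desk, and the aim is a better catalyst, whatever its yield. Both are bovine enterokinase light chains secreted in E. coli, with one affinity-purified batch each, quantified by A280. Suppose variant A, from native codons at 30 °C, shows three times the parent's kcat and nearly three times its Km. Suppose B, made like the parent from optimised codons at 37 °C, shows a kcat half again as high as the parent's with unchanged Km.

A is tempting, but its lead is within what this enzyme can show with no mutation at all. Batches made with other codons or at another temperature can differ severalfold in apparent kcat, and the affinity column doesn't ensure equal quality. A's Km also rises almost in step, leaving kcat/Km nearly flat.

B has the fairer comparison and the better kcat/Km. Still, one batch gives me no idea of the scatter, and even a matched advantage can reverse under other expression conditions.

A wrong choice would cost a whole round, so a little cloning is worthwhile. I'll move A's mutation into the optimised gene. Then I'll make A, B and the parent at least twice each at 30 °C and again at 37 °C, holding host, induction and purification constant. I'll assay them side by side and, if there's enough protein, divide Vmax by titrated active sites.

B is my provisional choice. I'll order the library on whichever variant beats the parent's kcat/Km by more than the batch spread at both temperatures.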